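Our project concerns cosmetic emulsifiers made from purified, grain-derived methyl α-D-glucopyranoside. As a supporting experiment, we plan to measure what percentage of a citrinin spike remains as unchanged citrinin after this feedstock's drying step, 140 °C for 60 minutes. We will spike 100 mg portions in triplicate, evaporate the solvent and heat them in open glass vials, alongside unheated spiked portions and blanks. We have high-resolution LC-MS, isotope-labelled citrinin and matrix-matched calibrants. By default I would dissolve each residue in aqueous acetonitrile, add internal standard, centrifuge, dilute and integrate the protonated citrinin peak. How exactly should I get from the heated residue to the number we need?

We want the fraction still present as intact citrinin, so anything degraded or attached to the glucoside should count as lost. That rules out a hydrolysis step, which could turn bound material back into parent.

Could intact citrinin stay trapped in the residue? The glucoside melts above 140 °C and is very water-soluble, so even a caked portion should dissolve in a few millilitres of water-rich acetonitrile. Once it dissolves, labelled standard added before centrifugation tracks subsequent losses and ion suppression, with the matrix-matched calibrants supporting the response. Adding the standard before heating would cancel the very loss we want to measure.

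Could something else be counted as citrinin? High resolution separates the protonated parent at m/z 251.091 from decarboxylation products and dimers. However, citrinin has a carboxyl group and sits in a large excess of hydroxyl groups, so glucoside conjugates are plausible, and these could fragment in the source to exactly the parent ion. Neither accurate mass nor the internal standard would correct that. An attached sugar should shift retention, though, so integrating only the peak that coelutes with labelled citrinin should exclude them. Ordinary esters should also hydrolyse little during a prompt, room-temperature workup.

The risk of miscounting is therefore small, and we can keep the default. We dissolve each whole residue in its original vial, add internal standard, mix, centrifuge, dilute and inject. We integrate m/z 251.091 in a narrow mass window at the labelled standard's retention time, leaving out any other peaks at that mass, and convert the area ratio to an amount per vial, with the blanks showing any background. We then report 100 times the mean heated amount divided by the mean unheated amount, with uncertainty propagated from both triplicates.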